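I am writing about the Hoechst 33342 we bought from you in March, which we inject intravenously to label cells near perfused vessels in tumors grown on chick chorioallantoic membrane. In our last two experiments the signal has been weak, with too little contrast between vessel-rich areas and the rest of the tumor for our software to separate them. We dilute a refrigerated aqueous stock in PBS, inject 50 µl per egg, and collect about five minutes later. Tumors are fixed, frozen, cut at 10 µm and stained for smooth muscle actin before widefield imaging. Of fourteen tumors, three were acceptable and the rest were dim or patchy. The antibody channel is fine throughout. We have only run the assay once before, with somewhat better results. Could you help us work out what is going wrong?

The likeliest cause is too little dye reaching the circulation, given that three tumors worked. CAM injections leak easily, so add a fluorescent lectin or dextran, inject slowly, and check that vessels fill away from the needle. You don't mention concentration, but 50 µl at 1 to 2 mg/ml is a reasonable starting point. Keep eggs warm and hold the five minutes constant.

Next is dye spreading or washing out when the sections are wetted, which can happen even in fixed tissue and flattens contrast while leaving the antibody signal intact. Snap-freeze tumors unfixed, image Hoechst on dry sections without buffer or mountant, then fix, stain and align the images by tissue outline.

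The third possibility is precipitation, because concentrated Hoechst dissolves poorly in phosphate buffer. Check your stock for crystals, and dilute into saline just before injecting. Aqueous stock usually keeps for at least six months refrigerated in the dark, but make it fresh if in doubt.

The quickest check is to recut one good and two dim blocks and image the sections dry, then again after staining. Contrast that disappears implicates the wet steps, while sections that start dim point to delivery or fixation. Next run, also freeze each embryo's liver. A dim liver suggests an injection or dye problem, whereas a bright liver with a dim tumor suggests poor tumor perfusion. If fresh solution remains weak after confirmed injections, please send us the lot number.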